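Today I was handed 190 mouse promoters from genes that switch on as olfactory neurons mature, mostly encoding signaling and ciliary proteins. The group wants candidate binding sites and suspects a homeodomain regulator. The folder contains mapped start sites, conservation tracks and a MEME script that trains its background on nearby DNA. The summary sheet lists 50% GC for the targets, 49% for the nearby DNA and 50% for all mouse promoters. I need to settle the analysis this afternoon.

Olfactory neurons and homeodomains make me think of the receptor genes, whose promoters are unusually AT-rich. In that kind of DNA, a locally trained model expects so many AT-rich words that real homeodomain sites can fail to stand out. There I would also search against all promoters and merge the candidates.

But my targets are at 50% GC, just like promoters generally, and their neighborhood is nearly identical. There is no shared AT bias for the model to absorb. The existing script is a sensible choice, and I'll keep its single background.

I'll drop recent duplicates, start with 200 upstream bases, and widen to 500. After masking the top hit for another pass, I'll scan with whatever turns up and with known homeodomain matrices. My routine checks still apply: sites should gather near the start, outnumber those in dinucleotide-preserving shuffles, and be more conserved than the bases around them, after multiple-testing correction. I'll send the group a ranked list with position plots, noting that rare or degenerate sites could remain undetected.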